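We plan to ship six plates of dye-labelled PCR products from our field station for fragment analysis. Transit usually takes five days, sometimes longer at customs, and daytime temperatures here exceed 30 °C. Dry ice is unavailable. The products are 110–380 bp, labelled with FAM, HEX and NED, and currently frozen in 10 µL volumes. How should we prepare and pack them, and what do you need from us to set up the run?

Ship them at ambient temperature by tracked courier. Products this size normally tolerate a week or two in transit, and the main risks are evaporation, leakage between wells and light.

Thaw and spin the plates, then keep 5 µL of each product frozen as a backup. Ideally, dry the remainder in a dark, dust-free box with silica gel, and we can resuspend it on arrival. Liquid also travels well under tight strip caps or heat-sealed foil, but ordinary adhesive film can lift. Don't add formamide or size standard, since formamide degrades in the heat.

Label and seal each plate, wrap it in foil and bag it separately, with desiccant if dried. Pack them snugly in a rigid, insulated box with cardboard between plates. Send early in the week, declare them as non-infectious PCR products for research, and check whether your species needs permits.

Please email us plate maps identifying controls, each locus's dye, size range and repeat length, any pooling or dilution you want, and the volume shipped or dried. A gel photo and tracking number would help too. Your dyes suit filter set D with a ROX 500 standard, but tell us if you must match earlier data, and include a few previously typed samples. We suggest testing dilutions on a few wells before running all six plates.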